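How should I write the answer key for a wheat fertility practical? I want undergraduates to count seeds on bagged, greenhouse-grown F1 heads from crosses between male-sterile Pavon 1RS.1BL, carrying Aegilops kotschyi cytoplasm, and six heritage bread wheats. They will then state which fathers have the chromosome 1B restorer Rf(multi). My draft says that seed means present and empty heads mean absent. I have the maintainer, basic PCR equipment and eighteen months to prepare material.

In this system, the same single copy of 1B can give an almost empty head in the F1 and about two seeds per spikelet after one backcross. That is ordinary restoration for one copy, around two thirds of a full head. Only some fathers behave like this, but if yours include one, your key would reward a wrong answer.

You have time to prepare both generations. Make the testcrosses now and reserve some F1 seed. Grow the rest, bag some heads on each plant, and put maintainer pollen on others. Keep the backcross seed from any F1 whose selfed heads are nearly empty.

For the class, sow that seed and use PCR for wheat 1BS and rye 1RS to find plants with both. Those have one intact 1B and one 1RS.1BL. Grow them beside the reserved F1s and three controls, namely the sterile tester, a known one-copy restorer and the maintainer with its normal cytoplasm. Bag everything before flowering, and have students calculate seeds per spikelet for each group.

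Ask them to write down the number of intact 1B chromosomes in each generation, so they see that dosage cannot account for a recovery. They may suggest a normal allele obscured in the F1, or a feeble one that gets by in a mostly Pavon background. On either account "absent" is wrong, so you can mark the work without choosing. Withhold credit for claiming that recovery proves a strong allele.

For an extension, cross a recovered father and a known restorer onto another sterile line, and grow those F1s alongside the selected backcross plants. The father's hybrid could be anywhere from barren to normally restored. If it alone falls short, students should call restoration background dependent and reject that hybrid.

Put three answers in your key. A fertile F1 means "restores this tester", recovery means "restores in the backcross background", and two sterile generations mean "not detected yet, so backcross again and try a second tester".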